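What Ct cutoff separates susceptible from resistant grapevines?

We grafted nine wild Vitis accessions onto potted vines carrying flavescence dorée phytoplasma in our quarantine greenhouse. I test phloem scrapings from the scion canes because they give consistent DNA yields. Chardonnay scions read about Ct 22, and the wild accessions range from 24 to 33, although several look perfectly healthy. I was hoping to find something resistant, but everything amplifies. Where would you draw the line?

I would not draw one through those data. Each cane is connected to an infected vine that may keep delivering phytoplasma into its phloem, and qPCR cannot distinguish imported or dead cells from a growing population. In citrus carrying Liberibacter, another phloem bacterium, scion stems occasionally approach susceptible-control levels even though leaves stay negative and budwood transmits nothing. Moving up the shoot does not reliably help.

Treat your accessions as unresolved, and take Chardonnay through these steps alongside them.

1. Verify that each stock is infected, since an unchallenged scion tells you nothing.
2. Assay leaf midribs and young leaves without any attached cane. Repeat this, ideally over two seasons, at times when Chardonnay leaves are positive.
3. Graft two apical pieces from each scion onto healthy susceptible vines, saving part of each for qPCR. Follow the recipients' leaves until well after the Chardonnay recipients turn positive.
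4. If practical, root cuttings and test their later foliage. Start early, because a declining stock can kill a resistant scion. Record failed cuttings and grafts as missing, never as negative.
5. Once propagation is finished, prune to the lowest viable scion bud and test the new leaves. Regrowth draws phloem contents upward, giving the organism a good chance to establish.

Drop accessions with repeatable leaf infection or transmission like Chardonnay's. Retain those whose leaves, regrowth, and recipients remain negative while the controls become positive. If their canes still amplify, describe them as apparently resistant with phytoplasma DNA in the canes, and keep watching them.

The citrus evidence is narrow, and I cannot promise that grapevine behaves the same way. Comparing each donor piece's Ct with its recipient's outcome will let you check. If Chardonnay fails to transmit, that test is uninformative. Even a clean result leaves transient infection and field performance open.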